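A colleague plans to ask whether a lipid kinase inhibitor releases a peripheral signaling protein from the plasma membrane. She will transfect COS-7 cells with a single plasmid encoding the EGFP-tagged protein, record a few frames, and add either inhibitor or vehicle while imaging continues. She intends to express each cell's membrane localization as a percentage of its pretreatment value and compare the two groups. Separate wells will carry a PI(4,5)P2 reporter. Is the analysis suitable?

Traces like these arise by dividing each measurement from a cell by that cell's starting value. This removes differences in initial localization and leaves the change that follows treatment. It works well when the starting value represents the state one means to study.

That condition can fail in rapamycin recruitment experiments. Their Lyn11-FRB anchor lowers the resting membrane localization of at least one peripheral protein in COS-7 cells. Normalization relabels the reduced level as 100%, and a dead-enzyme control shares the reduction. Such experiments call for an unnormalized comparison with and without the anchor.

Her cells will express only the tagged protein. No anchor is present to alter the baseline, the reporter is in other wells, and the perturbation begins after the first frames are recorded. Her pretreatment values are therefore a fair reference, and she can follow the usual steps.

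1. She should image both groups at the same time after transfection, with the same settings, similar expression and equal solvent concentrations.
2. After subtracting background, she should measure mean membrane intensity M and mean cytosolic intensity C in each frame and calculate L = 100 × M/(M + C).
3. She should average each cell's pretreatment values and plot 100 × L(t)/L(pretreatment).
4. She should compare inhibitor with vehicle at matching times across independent transfections. The vehicle traces account for solvent, handling and imaging drift.
5. She should use the reporter wells to see whether PI(4,5)P2 actually falls during the recording.

A decline beyond that seen with vehicle would show that the inhibitor reduces membrane localization. Even full release will not bring the trace to zero, since cytosolic fluorescence contributes at the cell edge. A flat trace alongside reporter release would show that the protein is retained over the period observed.

The analysis is suitable, and she should carry it out as planned.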